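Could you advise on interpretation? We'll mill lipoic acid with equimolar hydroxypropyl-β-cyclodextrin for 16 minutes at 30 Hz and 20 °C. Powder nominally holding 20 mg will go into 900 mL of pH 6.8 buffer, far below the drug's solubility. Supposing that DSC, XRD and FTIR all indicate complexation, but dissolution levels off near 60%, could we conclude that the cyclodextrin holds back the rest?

Saturation would be most people's first thought, but your dilution excludes it. I'd look instead at your reliance on several tests with the same gap, because those will confirm one another's mistakes. Blots and sequencing can both pass an engineered mouse gene that hides an extra normal copy, since neither, as usually read, counts copies.

None of your solid-state methods counts intact drug. Degradation can mimic complexation in each, and you would be inventing retention to explain material that isn't there.

Even cooled, brief milling can deplete lipoic acid by about 40%, so your plateau could be complete dissolution. Assay the fresh powder by HPLC at 215 nm, with an unmilled extraction control, and recalculate release against that content. Check that dissolved plus undissolved drug matches it. If recovery is poor, try spray-drying or freeze-drying.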